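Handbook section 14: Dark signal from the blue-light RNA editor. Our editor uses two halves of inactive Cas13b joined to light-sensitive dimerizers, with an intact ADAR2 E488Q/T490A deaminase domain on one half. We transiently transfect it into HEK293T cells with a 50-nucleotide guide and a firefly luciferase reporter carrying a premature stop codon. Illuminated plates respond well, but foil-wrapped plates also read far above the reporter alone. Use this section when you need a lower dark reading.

1. Measure the reporter with the deaminase-bearing half and no guide before ordering shorter guides. Light controls only recruitment, so the enzyme is always active. When overexpressed, a hyperactive deaminase can repair the stop codon unaided, and the guide usually adds little.

2. Put that condition, A, in a set of five. R is reporter alone, G is A plus targeting guide, D is everything in darkness, and L is everything in light. Match deaminase expression and normalize to a control luciferase on the reporter plasmid, so that dose differences do not mislead you.

3. Calculate A−R for guide-independent editing, G−A for the guide's contribution, and D−G for dark reassembly. Treat these as estimates, because the components can interact.

4. Repeat G with a non-targeting guide to test sequence dependence. Repeat A with the deaminase fused to an unrelated protein to check that Cas13 is dispensable.

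5. If (A−R)/(D−R) is large, compare wild-type, E488Q and E488Q/T490A deaminases. Our double mutant tends to raise both induced editing and leak, so do not count on T490A to quiet it. Keep the variant with the best L/D that still edits enough. Lower expression may also help, but test it.

6. Redesign guides for leak only if G−A is substantial, and revisit the split site or dimerizer if D−G is. Each change mainly addresses its own term.

7. Tile spacer lengths and mismatch positions in light and darkness. Retain 50-nucleotide candidates, since shortening can cost induced editing. Report L/D, because L/R credits light with the leak.

8. Sequence RT-PCR products to confirm editing, dividing the guanosine peak by the summed adenosine and guanosine peaks.

The evidence for this ranking comes from transient overexpression with one reporter. Repeat the controls for endogenous targets, low expression, self-assembling split sites or split deaminases.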